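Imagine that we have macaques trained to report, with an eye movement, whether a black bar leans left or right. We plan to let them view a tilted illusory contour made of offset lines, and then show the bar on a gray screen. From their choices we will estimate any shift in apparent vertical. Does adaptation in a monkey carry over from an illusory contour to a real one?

Think about what surrounds that bar. In humans, gray can hide this transfer even at equal mean luminance, and a background resembling the adaptor's brings more of it out. Whether monkeys benefit too is something our comparison must show, but a null on gray alone would not establish separate mechanisms. So copy the inducing lines, remove their offsets, place them midway between the original positions, and draw the bar on top. Run both backgrounds in each animal in counterbalanced blocks, subtract each background's own unadapted baseline, and report the two shifts side by side.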